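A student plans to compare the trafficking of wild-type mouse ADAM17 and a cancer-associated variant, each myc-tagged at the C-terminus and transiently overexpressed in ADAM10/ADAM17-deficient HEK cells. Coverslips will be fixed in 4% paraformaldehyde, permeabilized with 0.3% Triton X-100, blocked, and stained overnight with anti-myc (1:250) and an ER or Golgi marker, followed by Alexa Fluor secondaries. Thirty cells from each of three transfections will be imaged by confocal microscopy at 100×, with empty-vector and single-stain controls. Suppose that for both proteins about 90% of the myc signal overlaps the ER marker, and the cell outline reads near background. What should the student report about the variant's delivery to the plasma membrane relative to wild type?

The telling detail is that wild-type ADAM17 also gives no signal at the cell outline. Wild type is the reference for successful delivery, so the assay has failed to detect the very pool in which a difference is being sought.

This is expected for ADAM17. Only a small fraction normally sits at the surface, and its exit from the ER depends on iRhom proteins, which become limiting on overexpression. Permeabilization exposes the large intracellular pool to the antibody, and settings that keep this bright signal unsaturated leave a thinly spread surface pool near background. If, for illustration, 3% of wild type and 0.3% of the variant reached the surface, both could give these images despite a tenfold defect. Imaging more cells would not recover that missing sensitivity.

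The student should report that both overexpressed proteins are predominantly ER-localized, and that their relative delivery to the plasma membrane could not be determined. The data support neither normal nor impaired delivery of the variant.

Answering the question requires a surface-selective measurement. One option is to label intact cells with membrane-impermeant biotin, pull down with streptavidin and blot for myc, normalizing to total expression and checking that a cytosolic protein is absent. Another is flow cytometry of unpermeabilized cells with an antibody against the mouse ADAM17 ectodomain, since the C-terminal myc tag faces the cytosol. Wild type must read clearly above empty vector before the variant is compared with it.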